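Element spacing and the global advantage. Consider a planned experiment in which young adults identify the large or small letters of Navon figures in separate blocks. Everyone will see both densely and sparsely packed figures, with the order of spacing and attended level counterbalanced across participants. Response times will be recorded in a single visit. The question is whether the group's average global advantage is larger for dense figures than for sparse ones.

Data of this kind arise from two subtractions. Within each spacing condition, a participant's median correct global response time is subtracted from their median correct local response time. The sparse advantage is then subtracted from the dense advantage, leaving one difference per person.

Navon scores cause trouble when they are used to characterise individuals. In young adults, blocked reaction-time bias is fairly consistent across odd and even trials but correlates only about 0.4 with itself a week later. Anyone choosing a trait measure from split-half alone can therefore pass over a more repeatable score.

Here, however, the quantity of interest is a difference between condition means. Estimating it does not require anyone to hold the same rank next week. Variation among the individual differences is already reflected in the standard error, and counterbalancing spreads practice across conditions.

The ordinary analysis is correct. Keep the Navon task, choose a sample size for the smallest spacing effect of interest, and compare the conditions with a paired t test, reporting the mean difference and its confidence interval.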